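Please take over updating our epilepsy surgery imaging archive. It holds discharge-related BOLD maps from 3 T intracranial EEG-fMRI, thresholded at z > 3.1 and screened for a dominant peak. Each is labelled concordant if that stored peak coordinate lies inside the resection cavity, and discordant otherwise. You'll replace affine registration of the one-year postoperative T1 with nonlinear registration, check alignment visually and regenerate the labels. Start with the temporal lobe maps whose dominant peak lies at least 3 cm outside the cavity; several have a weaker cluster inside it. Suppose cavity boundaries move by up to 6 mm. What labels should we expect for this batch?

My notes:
The label depends on one thing, whether the stored peak coordinate falls inside the cavity. I am changing how the postoperative T1 is registered, which moves the cavity outline while leaving the BOLD statistics and that coordinate alone. Every peak in this batch starts at least 30 mm outside. If the nearest boundary moves the full 6 mm straight towards it, at least 24 mm still separates them.

Could the weaker clusters inside the cavity count? They may be clinically interesting, since a secondary response can mark tissue involved in generating the discharges, and their overlap with the cavity may grow or shrink. But the archive does not label by overlap. Nor can one of them overtake the dominant peak, because I am not refitting, smoothing or rethresholding the maps, and the peak has already been selected and stored.

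Temporal lobe signal loss near air spaces and intracranial electrodes could have hidden a stronger response in the tissue later removed. That bears on what a discordant label means biologically, but it was fixed at acquisition, and warping an anatomical image cannot bring missing signal back. Tissue collapse over a postoperative year is more relevant to my job, as nonlinear registration can distort a cavity that has no preoperative counterpart. Still, reaching one of these peaks would take five times the largest supposed shift. A warp that wrong should be obvious in the visual alignment check already included.

Labels could reasonably flip in other maps whose peaks sit within about 6 mm of the edge, but the selection rule excludes all of those from this batch. I expect every one of these maps to remain discordant, including those with a weaker cluster in the cavity, and within the stated movement I am as sure as the geometry allows. I will run the registration, inspect the alignment and regenerate the labels as requested, with nothing added.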